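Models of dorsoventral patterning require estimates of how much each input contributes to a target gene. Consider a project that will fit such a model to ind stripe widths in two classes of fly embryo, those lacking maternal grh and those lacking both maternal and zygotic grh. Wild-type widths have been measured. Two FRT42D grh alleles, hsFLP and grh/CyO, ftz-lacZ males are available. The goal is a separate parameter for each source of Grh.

The natural first plan is to select germline clones with ovoD and treat embryos without lacZ stripes as zygotic nulls. Both halves of that plan are unsafe.

The widely used 2R ovoD chromosome is lethal in combination with grh alleles, so the required mothers are missing however many vials are set up. An insertion in grh is the likely, but unmapped, explanation. The lethality can be checked by looking for non-balancer adults in an unshocked cross. Mark the clones with GFP instead.

1. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males.
2. Hold the larvae at 37°C for one to two hours, and repeat the next day.
3. Collect non-Curly virgins. Give one group wild-type mates and another the heterozygous grh mates. Neither kind of father should carry GFP.
4. Before fixation, select GFP-negative embryos by hand, calibrating against fluorescent and nonfluorescent stocks. Only homozygous mutant germlines produce such eggs, so untreated mothers should yield essentially none.
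5. Size the collection from a pilot. Divide the number needed by the product of the negative fraction and the fraction recovered at the right stage.
6. Detect ind and lacZ together to conserve material, and repeat with the second allele.

Next, test the marker. Half the embryos from balancer-carrying fathers should stain, but far fewer may do so without maternal Grh, possibly because Grh supports ftz expression. The unstained class could then be up to twice the size of the true null class. Its mean width would blend two genotypes and understate any zygotic contribution.

If staining falls short, validate another marker before fitting the zygotic parameter. Otherwise, estimate only the maternal effect, using closely staged embryos from wild-type fathers, and present the other cross as a range of widths with zygotic genotype unknown.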